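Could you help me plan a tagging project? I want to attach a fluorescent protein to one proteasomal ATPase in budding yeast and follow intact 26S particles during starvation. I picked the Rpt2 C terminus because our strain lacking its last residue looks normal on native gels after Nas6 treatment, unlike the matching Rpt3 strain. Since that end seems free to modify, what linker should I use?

Hold off on the linker, because your allele cannot show that this end is dispensable. Unlike Rpt3, Rpt2 reveals its stabilizing role only when the complete HbYX motif is removed.

1. Delete its last three residues. Enough 26S will remain for testing.
2. Titrate Nas6 into ATP-containing extracts, including wild type and your Rpt3 strain.
3. Look for doubly capped particles declining as free regulatory particles accumulate, expecting a milder shift than with Rpt3.
4. Plan to tag a site away from the docking tails, and check that strain's stability before imaging.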